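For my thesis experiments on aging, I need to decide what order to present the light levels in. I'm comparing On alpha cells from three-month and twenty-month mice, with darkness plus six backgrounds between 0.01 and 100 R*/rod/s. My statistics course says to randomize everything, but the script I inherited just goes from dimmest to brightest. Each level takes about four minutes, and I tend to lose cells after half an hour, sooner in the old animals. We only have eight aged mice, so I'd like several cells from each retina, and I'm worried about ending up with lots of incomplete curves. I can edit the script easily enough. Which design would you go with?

I'd keep the ascending order, shorten the protocol, and repeat one dim background at the end to check drift. Adapting to a brighter background is much quicker than recovering from one, so randomizing would either contaminate your dim levels or spend the recording on waiting.

Seven four-minute levels take 28 minutes, so you'd preferentially lose the bright end in old mice, which could masquerade as an age effect. I'd make these changes:

- Aim for two minutes per level, with roughly 30 to 60 seconds of adaptation followed by two or three flash strengths scaled to the background. Pilot this in young mice to confirm that responses settle, especially at the top. With recovery and the repeat, you'll need about 20 minutes.
- Cut each retina into three or four pieces under infrared, store them dark and oxygenated, and use a fresh piece per series. Otherwise later cells inherit the first cell's exposure. Match retinal region across ages.
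- Randomize flash order within levels, interleave young and old mice across days at the same circadian time, and analyze blind.
- Set quality criteria beforehand and keep partial curves that pass, even without the repeat. Use a mixed model with cells nested within mice, and report dropout by age, since the model can't fix selective loss of unhealthy cells.

If old cells still die too soon, use darkness plus four backgrounds across the same range in both groups. If spikes answer your question and you're currently recording whole-cell, loose-patch usually lasts longer. A shuffled order is mainly worthwhile among the dimmest backgrounds, as a check on order effects in young mice.

Before using any aged animals, subsample existing trials to see how few repeats give a stable sensitivity estimate. Then include a few cells of each age held in darkness for the full duration with only test flashes. That measures rundown, the main weakness of a fixed order. If you'd rather end each series with a dark repeat, check in the pilot that it returns to its starting value, since prior light can raise dark gain in primate On parasols and may or may not do so in mice.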